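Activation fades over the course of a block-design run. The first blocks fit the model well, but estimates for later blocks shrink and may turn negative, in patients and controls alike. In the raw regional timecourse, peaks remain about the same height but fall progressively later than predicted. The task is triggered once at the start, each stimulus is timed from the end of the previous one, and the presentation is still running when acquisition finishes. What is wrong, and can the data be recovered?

This is almost certainly cumulative timing drift, and the data should be recoverable. Timing each stimulus from the end of the last lets small loading and screen refresh delays accumulate. The task falls behind your model, so estimates shrink, then turn negative once the lag exceeds about a quarter of a cycle. Steady peak heights argue against habituation.

Compare logged and planned onsets to confirm. Also check the model's TR against the scanner protocol, since a mismatch produces similar drift.

- If you have timestamps, rebuild the model from actual onsets and durations relative to the trigger, allowing for discarded volumes.
- If you only know the total duration, stretch onsets and durations by actual over planned length. This works when delays accumulated evenly.
- If you have neither, rerun the script on the original computer and time it. Failing that, estimate one stretch factor per run from a sensory region independent of your hypothesis, and report doing so.

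Model only what happened during acquisition, truncating any unfinished block. After refitting, check that late estimates recover and that drift and lost blocks are similar in patients and controls.

For future scans, preload stimuli and schedule every onset against one clock started by the trigger (non-slip timing in PsychoPy, cumulative mode in E-Prime). Log every onset and scanner pulse, and time a full run before the next participant.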